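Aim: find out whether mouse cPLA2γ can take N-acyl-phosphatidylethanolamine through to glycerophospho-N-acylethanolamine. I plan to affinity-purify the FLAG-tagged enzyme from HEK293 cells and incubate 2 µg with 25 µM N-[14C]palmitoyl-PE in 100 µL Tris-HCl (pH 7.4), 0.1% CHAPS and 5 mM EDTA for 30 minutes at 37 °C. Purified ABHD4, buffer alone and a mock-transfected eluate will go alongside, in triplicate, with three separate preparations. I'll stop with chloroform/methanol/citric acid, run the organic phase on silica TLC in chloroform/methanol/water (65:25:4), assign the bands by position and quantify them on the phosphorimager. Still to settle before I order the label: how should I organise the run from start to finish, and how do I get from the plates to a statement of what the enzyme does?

Suppose we reach the wrong conclusion with clean controls. Could we have misnamed the band? Our label sits on the amide chain, so we consider everything retaining it. Palmitate and palmitoylethanolamide run high, lyso-NAPE runs below NAPE, and glycerophospho-N-palmitoylethanolamine (GP-NPEA) runs much lower. Phospho-N-palmitoylethanolamine could also run low, but making it requires phosphodiester cleavage. That is unlikely from a purified serine acylhydrolase in EDTA, and the mock should reveal contaminating activity. With ABHD4 marking both deacylation products, position is reasonable evidence.

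Could we have lost GP-NPEA into the aqueous phase? Some, perhaps, but acidification and its palmitoyl chain favour extraction, and a loss severe enough to hide it would also erase the ABHD4 band. Counting both phases once will size it.

So we prepare the enzymes and mock in parallel, disperse the substrate in CHAPS, start with enzyme, extract identically and put ABHD4 on every plate. We express each band as a fraction of lane radioactivity, subtract the mock and multiply by 2.5 nmol, correcting for any aqueous loss. Ten percent conversion means about 4.2 nmol/min/mg, averaged over the incubation. GP-NPEA above mock in all three preparations shows that cPLA2γ removes both O-acyl chains in vitro without calcium, whereas lyso-NAPE alone demonstrates only the first step.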